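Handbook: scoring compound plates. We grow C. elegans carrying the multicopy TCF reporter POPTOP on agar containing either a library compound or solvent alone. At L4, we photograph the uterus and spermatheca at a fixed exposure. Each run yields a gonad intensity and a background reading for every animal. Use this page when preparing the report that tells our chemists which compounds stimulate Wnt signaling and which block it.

In the L4 somatic gonad, POPTOP can brighten when a pathway activator is lost. LIT-1 promotes signaling by driving POP-1 out of the nucleus, yet this reporter can rise as nuclear POP-1 accumulates. A compound that blocks export could therefore pass for a stimulant. The link is correlative and results differ between labs, so verify it in our strain.

1. Run sys-1 RNAi and a temperature-sensitive lit-1 mutant shifted for the final day. Expect roughly tenfold dimming and two- to threefold brightening, respectively. Both weaken signaling, so opposite responses show that direction is ambiguous. Repeat this calibration for any new stage, tissue or timing.
2. Divide background-subtracted intensity by that of matched controls. Set cutoffs from control variation, because the baseline is faint and noisy.
3. Label compounds only as raising or lowering the reporter, so that nobody acts on an unproven mechanism.
4. Retest brighteners with pop-1 or sys-1 reduced. The increase should vanish, which establishes dependence on these factors without showing how endogenous targets respond.
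5. Image GFP::POP-1 and LIT-1::GFP in the treated gonad, because whole-worm blots can hide local changes. More nuclear POP-1 with less LIT-1 suggests impaired export.
6. Count seam cells, because validated gonadal targets are lacking. Normal is 16 per side, fewer suggests the unsignaled anterior fate, and about 35–45 suggests lost POP-1 repression. Begin exposure in mothers at a tolerated dose, since later treatment may miss the phenotype.
7. Divide posterior by anterior nuclear GFP::POP-1 in seam sisters. Expect about 0.75 normally and nearly 1 when asymmetry is lost. Counts need this support because both too little and too much LIT-1 lower them.
8. Classify from localization and fate together, which matters most. A brightener with excess nuclear POP-1 and fewer seam cells may actually block signaling. Note that seam evidence is indirect for the gonad, and leave uncorroborated compounds unclassified.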